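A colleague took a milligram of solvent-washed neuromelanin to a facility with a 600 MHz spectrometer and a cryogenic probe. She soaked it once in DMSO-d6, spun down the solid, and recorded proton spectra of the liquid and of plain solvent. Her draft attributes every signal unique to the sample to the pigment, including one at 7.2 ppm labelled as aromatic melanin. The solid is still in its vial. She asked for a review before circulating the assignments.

Only about a twentieth of neuromelanin dissolves in DMSO, so traces of loosely associated compounds can rival the pigment in a first extract. A more sensitive probe strengthens both alike. Her blank cannot separate them, because these compounds arrive with the solid.

The essential repair is to extract her saved pellet two or three more times. For each round, she should add 0.7 mL of fresh DMSO-d6, stir very slowly for 48 hours, centrifuge, and take only clear liquid. Sonication is unnecessary and its effects are untested. Every extract, including the first, needs identical acquisition with WATERGATE suppression and 1.5 Hz line broadening. About 8,000 scans suit 400 MHz, and she can use fewer if the signal-to-noise ratio at 5.1 ppm permits.

Dolichol should remain at 1.6, 2.0 and 5.1 ppm. She should expect the 7.2 ppm peak to vanish, which rules out her melanin label. Probable protein signals at 3.7, 4.6 and 5.5 ppm also wash away.

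Next she needs water-suppressed DOSY, starting with a 200 ms diffusion time, 2 ms gradients and 32 strengths. Anything outpacing the 5.1 ppm signal is suspect, and contaminants may appear at 6.5, 8.2 and 8.5 ppm. COSY and HSQC should link 5.1 ppm to protons at 2.0 ppm and carbon near 125 ppm. Signals at 0.85 and 1.2 ppm belong to other, saturated chains.

The diffusion coefficient D gives a spherical radius r = kT/(6πηD) and molar mass M = (4/3)πr³ρN. Here k is Boltzmann's constant, T is absolute temperature, η is 2.2 mPa·s at 25 °C, ρ is taken as 1 g/cm³, and N is Avogadro's number. Roughly 1.4–52 kDa is expected, with free dolichol indistinguishable from the smallest components.

Her revision should explain that persistence only suggests covalent attachment, and that the proton-poor melanic part is effectively invisible. Spare solid could be examined by high-resolution magic-angle spinning NMR.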